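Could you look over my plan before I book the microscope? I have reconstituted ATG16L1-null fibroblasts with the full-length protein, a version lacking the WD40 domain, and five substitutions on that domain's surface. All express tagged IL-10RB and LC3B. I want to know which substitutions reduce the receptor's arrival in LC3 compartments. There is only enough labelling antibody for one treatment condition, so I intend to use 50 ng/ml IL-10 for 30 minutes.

Your only condition is IL-10 by itself, which will probably leave even full-length cells near background, because the receptor's contact with LC3 seems fleeting. Spend the antibody on cells pretreated with bafilomycin A1. Try 75–100 nM for one to two hours, label on ice, then stimulate as planned, with drug present throughout.

Your WD40 substitutions are no reason to avoid it. Bafilomycin stops V-ATPase-driven lipidation, yet it makes WD40-dependent IL-10RB overlap measurable. These timings are lightly supported, so interpret the five mutants only if your full-length and deletion lines come apart clearly.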